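A hasty reader counts every gasdermin D fragment near 30 kDa as the pore-forming form of this cell-death protein. Infected cells can contain two, only one matching that form, and different antibodies detect both, so activation is overstated.

Likewise, a fast gel band is taken for the protein LC3B joined to lipid, although purified reactions make a soluble intermediate that can run there even without the joining enzyme. Both errors equate position with identity.

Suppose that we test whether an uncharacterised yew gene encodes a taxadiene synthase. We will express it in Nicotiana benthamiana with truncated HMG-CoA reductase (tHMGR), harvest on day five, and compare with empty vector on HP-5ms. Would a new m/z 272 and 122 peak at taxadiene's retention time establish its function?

Position and shared signals again stand in for identity, letting another substance pass as product. The ions resemble the antibodies, and tHMGR, like the incomplete LC3B reaction, can generate signal by itself. An inactive gene could be annotated as a synthase.

In this host, HMGR and especially tHMGR raise a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107.

1. Run tHMGR alone, the candidate alone, both, and empty vector.
2. Scan m/z 30–300 and locate the host compound by 218, 203, 175 and 147.
3. Adjust the oven programme until it separates from reference taxadiene.
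4. Assign activity only if a resolved peak matches the reference's full spectrum and requires the candidate.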